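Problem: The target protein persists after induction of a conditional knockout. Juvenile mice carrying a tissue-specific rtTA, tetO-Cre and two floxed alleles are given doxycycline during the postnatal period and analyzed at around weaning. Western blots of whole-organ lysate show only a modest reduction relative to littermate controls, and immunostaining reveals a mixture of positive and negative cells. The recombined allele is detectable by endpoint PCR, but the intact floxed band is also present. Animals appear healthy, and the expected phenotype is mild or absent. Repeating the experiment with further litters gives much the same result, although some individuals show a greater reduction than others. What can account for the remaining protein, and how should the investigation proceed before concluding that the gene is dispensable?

The likeliest explanation is mosaic recombination, given the mixed staining and variation between animals. Endpoint PCR only shows that some cells recombined.

- Doxycycline exposure or driver expression may be inadequate. If only the dam was dosed, milk may deliver too little. Inject pups directly (100 mg/kg intraperitoneally, at birth if development allows), then keep the dam on 625 mg/kg chow. Maternal chow or water (2 mg/mL) may suffice for some drivers, so compare routes in a pilot.
- Untargeted cells contribute protein and the intact floxed band. Co-stain with a lineage marker.
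- Stable protein can outlast deletion. Allow a longer chase.

To distinguish these, sort the target lineage and measure the floxed exon by qPCR, alongside mRNA and protein. Retained exon means incomplete deletion, while exon loss with persistent protein suggests slow turnover or a truncated product.

If deletion remains poor, use a flox/null cross or another driver. Before calling the gene dispensable, demonstrate efficient protein loss and check earlier ages, since escapers can outcompete knockout cells.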